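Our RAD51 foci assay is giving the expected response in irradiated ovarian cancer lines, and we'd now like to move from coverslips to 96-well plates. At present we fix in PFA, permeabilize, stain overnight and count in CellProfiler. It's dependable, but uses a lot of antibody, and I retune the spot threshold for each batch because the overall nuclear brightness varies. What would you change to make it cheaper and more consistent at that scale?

I'd keep your fixation and overnight stain, shrink the volumes, and detect foci by local contrast so that overall nuclear brightness matters less.

1. Use black, optical-bottom plates. Start around 5,000 to 10,000 cells per well, aiming for 70% confluence at fixation, and fill the outer wells with PBS to limit edge effects.

2. Stain in 35 to 40 µl per well, sealed in a humid box at 4 degrees. Test your current primary concentration and two- and fourfold lower, choosing the lowest that preserves the separation between irradiated and untreated cells. Half-area plates get you down to about 20 µl.

3. Standardize the handling. Use one antibody lot, one master mix per run and timed fixation, and never let wells dry. Keep exposures fixed and collect several hundred nuclei per well in triplicate.

4. Remove diffuse signal in CellProfiler. Run EnhanceOrSuppressFeatures on Speckles, with the feature size slightly larger than a focus, then identify spots within nuclei. If batches still differ, try a per-nucleus Robust Background threshold with a lower bound, so empty nuclei don't yield false foci. Tune this on several old batches, then lock it.

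5. Put untreated and irradiated wells of one reference line on every plate. Use them to pass or fail the plate against limits set in advance.

6. Score S/G2 cells using geminin or cyclin A, if you don't already, since proliferation differences can masquerade as repair defects.

If diffuse RAD51 still hides the foci, try pre-extraction in 0.2% Triton in CSK buffer for one to two minutes on ice. I'd keep that in reserve because it can detach cells and is hard to time across a plate.

Before switching, run one plate alongside coverslips with a dose series, imaging at 40x or higher to confirm that you still resolve the foci.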